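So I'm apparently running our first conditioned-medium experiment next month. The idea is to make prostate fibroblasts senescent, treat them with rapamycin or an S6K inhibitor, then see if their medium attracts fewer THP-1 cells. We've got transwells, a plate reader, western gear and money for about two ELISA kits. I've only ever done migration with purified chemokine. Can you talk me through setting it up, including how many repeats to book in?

Book one pilot and four independent experiments, each with a fresh senescence induction and triplicate transwells. Allow about two weeks per run, staggered. Four may do for rapamycin but miss a much smaller S6K inhibitor effect. In RAS-senescent fibroblasts, LY2584702 suppresses phospho-S6 yet lowers IL1A and IL1B only slightly. Your setup may differ, so check CCL2 in the pilot. If it barely falls, book considerably more repeats or aim only to exclude a large effect with a confidence interval.

Irradiate at 10 Gy, then treat for about nine days with vehicle, 20 nM rapamycin or your S6K inhibitor (10 µM for PF-4708671), refreshing every two days. Include proliferating controls, confirm senescence with β-gal and EdU, and blot phospho-S6. Wash three times and collect for 24 hours in drug-free RPMI with 0.5% BSA. Spin, freeze aliquots at −80°C, and dilute to equal fibroblast numbers per ml.

For 24-well, 5 µm inserts, put 600 µl conditioned medium below and 200,000 THP-1 cells in 100 µl of the same base medium above. After about three hours, quantify cells in the lower chamber with calcein-AM against a cell standard curve, as THP-1 cells mostly drop through.

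Include unconditioned medium, CCL2 at around 25 ng/ml, and senescent medium spiked with each drug, since carryover could inhibit migration directly. In the pilot, test neat, 1:2 and 1:4 medium, and choose a dilution below saturation where senescent clearly beats proliferating. If suppression disappears with washout, keep the drugs present during collection and compare against the spiked controls.

Spend the ELISA money on CCL2, the likeliest attractant, and IL-6 as a general SASP marker.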